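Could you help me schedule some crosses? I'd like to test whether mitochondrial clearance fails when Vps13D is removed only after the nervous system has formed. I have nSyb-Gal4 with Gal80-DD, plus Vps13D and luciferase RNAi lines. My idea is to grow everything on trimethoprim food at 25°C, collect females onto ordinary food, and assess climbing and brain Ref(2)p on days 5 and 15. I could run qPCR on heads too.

Book an 18°C incubator before you start. At 25°C, the drug leaves enough Gal4 activity to disrupt mitophagy in larval motoneurons. Nearly every pupa will eclose, so the vials will look healthy, but the females will climb badly from the outset and live only about a week. Your day-5 result would include developmental injury, and you would lose day 15.

Grow both genotypes on 1 mM trimethoprim at 18°C through the whole of development, allowing about twice the usual time. Cooling lowers the driver's output and lets the drug repress it far more fully. Shift freshly eclosed females to ordinary food at 25°C.

Add a day-1 climbing test against the luciferase flies. Also inspect larval mitochondria and stain uninduced day-1 brains, since flies that climb normally can still carry faint damage. Expect slightly enlarged mitochondria and some extra Ref(2)p. Head qPCR cannot rule out leak, as heads include tissues that never express the RNAi.

Describe those early differences as developmental, and judge days 5 and 15 by how much further the genotypes diverge.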